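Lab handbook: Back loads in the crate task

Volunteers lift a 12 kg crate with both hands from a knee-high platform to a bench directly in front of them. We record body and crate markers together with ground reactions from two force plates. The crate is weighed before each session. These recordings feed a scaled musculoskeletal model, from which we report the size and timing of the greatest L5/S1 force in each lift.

The usual approach gives each hand half the crate's weight and inertia, even while a surface still supports it.

1. Flag peaks in the first and last quarters of handling, because they can be up to about 25% high and shifted towards pickup or placement.
2. Compare them with instrumented-handle trials, which capture the gradual transfer.
3. Otherwise, distrust them if the maximum vertical pelvis residual, the model's artificial balancing force, exceeds 5% of peak net external force. Averages can hide such spikes.
4. Repeat this check for each setup, since laboratories' findings differ.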